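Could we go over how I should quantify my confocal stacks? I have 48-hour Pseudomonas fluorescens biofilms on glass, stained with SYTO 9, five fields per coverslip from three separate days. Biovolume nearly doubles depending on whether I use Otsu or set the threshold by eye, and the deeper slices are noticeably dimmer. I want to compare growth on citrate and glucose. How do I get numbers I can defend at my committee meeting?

Use one automated thresholding rule throughout, and show that your conclusion survives changing it.

1. Keep acquisition settings identical, without saturated pixels.
2. Plot cell brightness against depth and correct the decay before thresholding, since dimming penalizes thicker biofilms. For future stacks, use a water immersion objective.
3. Subtract background and apply Otsu to each whole stack in BiofilmQ or Fiji. Check overlays at several depths, blinded to carbon source, and try local thresholding if deep cells vanish.
4. Report biovolume per area, thickness and coverage, then repeat with thresholds 20% higher and lower.
5. Average the fields, giving n = 3 days, and run a paired t-test on log biovolume.

Show your committee each day's citrate to glucose ratio at all three thresholds. If the ranking flips, check with CFU counts.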